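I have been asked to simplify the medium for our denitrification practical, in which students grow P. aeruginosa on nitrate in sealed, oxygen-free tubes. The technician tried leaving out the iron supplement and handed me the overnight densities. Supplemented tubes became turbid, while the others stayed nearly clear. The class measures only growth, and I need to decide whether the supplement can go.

A hasty write-up might say that the clear tubes had switched on their iron-starvation genes, which density cannot tell me. Under nitrate respiration, leaving iron out can stall cells with hardly any rise in PrrF or pvdS. If I needed that response, I would add calprotectin to replete medium and verify induction myself, since laboratories do not all get the same outcome.

But the class measures only growth, and my question is whether growth needs the supplement. Omission tests exactly that, so the technician's design is right.

I will confirm that both sets shared an inoculum, medium batch, and incubation time. Then I will subtract the blank and calculate doublings for each tube as log2(final OD600/starting OD600). I will repeat the comparison with independent precultures in acid-washed glass, adding 5 µM Fe(II) back to some unsupplemented tubes without admitting air.

If the deficit repeats and iron restores growth, the supplement stays in the recipe. I need no protein treatment or RNA measurements to decide that.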